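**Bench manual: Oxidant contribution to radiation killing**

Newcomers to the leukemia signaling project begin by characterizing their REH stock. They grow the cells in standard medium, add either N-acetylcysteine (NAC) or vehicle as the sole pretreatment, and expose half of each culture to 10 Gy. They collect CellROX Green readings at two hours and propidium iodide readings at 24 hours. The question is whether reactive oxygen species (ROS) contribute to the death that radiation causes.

1. Use NAC as planned. It becomes misleading in these cells when 8-CPT-cAMP or the related EPAC-selective analog is also present, because the mixture causes apoptosis without radiation. This assay contains no cAMP analog, so there is no need to substitute ascorbate.
2. Prepare the NAC fresh and neutralize the stock, because it oxidizes in solution and can acidify the medium.
3. Judge its toxicity from the unirradiated NAC culture. With no second compound in the well, the scavenger alone is the right control.
4. Calculate 1 − (irradiated viability / matched unirradiated viability) for vehicle and for NAC. This separates killing by radiation from the death found in any culture.
5. Check that NAC lowered the CellROX signal in irradiated cells, since survival tells you little about ROS unless scavenging worked.
6. Compare the two killing values. Less killing together with less signal supports a contribution from ROS. Unchanged killing despite a lower signal suggests that the ROS removed by NAC are not needed for this death.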